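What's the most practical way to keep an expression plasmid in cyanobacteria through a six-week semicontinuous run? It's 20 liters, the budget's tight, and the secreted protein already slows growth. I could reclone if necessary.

Since you can reclone, I'd move the cassette into a chromosomal neutral site under an inducible promoter. A fully segregated integrant needs no antibiotic in the vessel. Induction matters just as much, because cells that mutate the cassette will outgrow producers, and antibiotics won't stop them.

Allow four to eight weeks for construction and segregation. In Synechocystis, the nickel-responsive nrsB promoter is cheap and tight, using around 5 µM nickel, though the waste needs proper disposal. In S. elongatus, trc with 0.1 to 1 mM IPTG is usual, but it leaks.

For the run itself, I'd do the following.

- Freeze plenty of vials of a verified producer, and grow the seed culture uninduced with selection.
- Use the lowest induction that gives acceptable yield, and replace inducer with each feed.
- Keep a separate uninduced seed culture and restart from it about every two weeks. Drain the vessel first, since topping up leaves the nonproducers in place.
- Measure product per unit OD weekly, and plate with and without antibiotic. Falling resistance indicates construct loss, while falling yield with stable resistance suggests cassette mutation.

If you need to start now, keep the plasmid, maintain selection and use the same restarts. At 25 µg/mL, 20 liters takes 0.5 g of antibiotic, and replacing a quarter of the volume daily brings the total to about 6 g. With kanamycin or spectinomycin, that may well cost less than recloning. Avoid relying on ampicillin, which resistant cultures quickly destroy.

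If antibiotic in the harvest is unacceptable, select only in the seed culture and restart more often. Complementing an essential chromosomal deletion from the plasmid also works, but it is too much engineering for one run.

Before scaling up, put a 50 mL flask through your planned dilution schedule for two or three weeks. The point at which yield starts to slip tells you how often to restart. If the plasmid strain lyses after a few dilutions, try less antibiotic, since strong selection may raise copy number and push a harmful protein to lethal levels. Test twofold steps down to about a thirtieth of the usual dose over several passages, checking that yield holds and plasmid-free cells still die.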